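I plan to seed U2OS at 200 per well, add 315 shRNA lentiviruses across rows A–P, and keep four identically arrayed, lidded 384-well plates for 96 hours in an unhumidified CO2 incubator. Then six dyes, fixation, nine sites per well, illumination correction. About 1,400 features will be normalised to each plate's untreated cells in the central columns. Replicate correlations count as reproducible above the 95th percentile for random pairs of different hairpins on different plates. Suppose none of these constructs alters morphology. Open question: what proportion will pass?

Let's ask what makes two profiles correlate. They need only depart from the central untreated cells in the same direction, whatever the cause. If inactive wells were interchangeable, about 5% would pass by construction.

Here, though, each hairpin occupies the same position on all four plates. Over 96 hours without humidification, small wells lose appreciable water despite the lids, especially at the edges and corners. The concentrated medium changes growth, cell size and staining, shifting many of our 1,400 features together. Illumination correction only fixes shading within images, and normalising to central wells preserves the difference between edge and centre.

Would our threshold absorb this? It would only partly do so. Replicates always share a position, whereas random pairs mostly compare different surroundings. Some edge-to-edge pairs will raise the cutoff, and any general response to virus enters both distributions, but replicates keep their advantage. The exposure is large, since the outermost ring contains 76 wells and the outer two contain 144, nearly 40% of the plate.

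We should therefore expect well above 5% to pass, plausibly a few tens of percent as a rough estimate, concentrated towards the perimeter. The exact proportion needs measuring, which we could do by running identically arrayed plates of one control virus through the same analysis. For the screen, we should shuffle hairpin positions between plates, scatter the controls, and humidify or use gas-permeable seals. With the present layout, passing would not demonstrate an shRNA effect.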